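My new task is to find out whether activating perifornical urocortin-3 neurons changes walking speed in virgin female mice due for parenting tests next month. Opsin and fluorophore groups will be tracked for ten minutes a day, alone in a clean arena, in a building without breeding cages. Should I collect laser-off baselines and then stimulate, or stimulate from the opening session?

Mice often slow down as an arena becomes familiar, but the fluorophore group will show me that drift.

What gives me pause is running unstimulated sessions in animals whose inexperience will matter later. A baseline can spoil an experiment when it teaches the response under study. One unstimulated pup encounter can make a virgin's parenting resist activation of these neurons, probably for that reason.

Such learning requires pups, however, and these sessions contain none. The females will leave the arena as pup-naive as they entered it.

I'll take baselines first, as usual. Once speed is steady, I'll deliver identical light to both groups and compare their changes from baseline.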